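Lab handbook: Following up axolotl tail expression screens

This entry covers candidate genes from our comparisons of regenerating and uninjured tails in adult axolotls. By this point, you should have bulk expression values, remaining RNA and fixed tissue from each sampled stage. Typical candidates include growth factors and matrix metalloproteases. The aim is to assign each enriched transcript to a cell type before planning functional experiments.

1. Assay whole blood alongside both tissues. Nucleated newt erythrocytes express TGFβ1, BMP2 and metalloproteases and collect in adult blastema vessels, so blood alone can create enrichment. Support comes from one newt species and is mixed across labs, so establish whether axolotls behave similarly.

2. Purify erythrocytes from positive blood and retest, to exclude leukocytes. Adapt the newt recipe for cell size: wash on 15 µm mesh, then spin retained cells through 30% Ficoll at 100 g for 20 minutes. Verify purity by microscopy, and run no-RT controls because the nuclei contribute DNA.

3. Perform in situ hybridization at the sampled stage, since this is what assigns the source. Identify red cells and vessel walls, because nuclear stains label erythrocytes too. Control for autofluorescence.

4. Optionally, estimate the red cell share by dividing their linear target-to-adult-globin ratio by the tissue's ratio. Compare with sections, as this unvalidated calculation assumes that local and circulating cells match.

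5. Record unlocalized hits as whole-tissue enrichment, with erythrocytes among the possible sources. Avoid the word "contamination," because their contribution could be functional.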